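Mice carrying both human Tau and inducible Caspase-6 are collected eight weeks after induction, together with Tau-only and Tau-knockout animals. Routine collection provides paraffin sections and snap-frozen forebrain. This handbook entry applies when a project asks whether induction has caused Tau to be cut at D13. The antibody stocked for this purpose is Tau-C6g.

Tau-C6g can stain paraffin sections whether or not its epitope is present, so stained neurons do not demonstrate cleavage. Use a denaturing immunoblot.

1. Homogenize frozen forebrain in RIPA with protease and phosphatase inhibitors to limit changes after lysis.
2. Treat 200 ng of recombinant human Tau with 330 ng of active Caspase-6 (37°C, one and four hours). This standard, paired with untreated Tau, identifies a cleavage-selective antibody dilution.
3. Heat Tau-only lysate (95°C, five minutes) and centrifuge to remove endogenous caspases. Acetone-precipitate the supernatant, redissolve in caspase buffer and digest 100 µg. This tests detection of brain-derived Tau.
4. Blot the controls alongside 20 µg of each lysate. Follow Tau-C6g with a light-chain-specific secondary, because heavy chains migrate near Tau.
5. Probe duplicates with Tau12 and for total Tau. Losing only Tau12 supports successful digestion.
6. Accept Tau-sized bands absent from knockout and untreated recombinant lanes. To implicate Caspase-6, require more signal than in Tau-only mice.
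7. Report negatives as inconclusive, especially if step 3 gives no band. Cleaved brain Tau can go undetected, and detection in vivo remains unproven.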